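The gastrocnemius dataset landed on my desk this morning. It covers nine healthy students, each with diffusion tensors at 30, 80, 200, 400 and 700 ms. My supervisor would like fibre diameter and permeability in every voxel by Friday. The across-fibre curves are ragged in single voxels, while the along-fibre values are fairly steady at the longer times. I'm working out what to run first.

That steady axial value is tempting as D0 for the random permeable barrier fit, but it probably runs high, which would give me undersized, overly permeable fibres. So I'll pool radial diffusivity across each muscle and let D0, τ and ζ float. The group's D0-to-axial ratio, presumably around 0.9, then converts each student's axial mean into a fixed D0. I'll confine τ to 350–750 ms if the pooled fits agree. Random parameters look convincing too, so I'll compare histograms against random draws. My supervisor should also hear that permeability will say little beyond D0 and that τ window.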